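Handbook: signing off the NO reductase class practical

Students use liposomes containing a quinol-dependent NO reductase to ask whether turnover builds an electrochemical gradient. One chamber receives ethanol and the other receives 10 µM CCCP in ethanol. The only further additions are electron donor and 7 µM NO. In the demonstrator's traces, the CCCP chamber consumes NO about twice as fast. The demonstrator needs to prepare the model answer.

Neither chamber contains valinomycin. That ionophore can inhibit quinol-dependent NO reductases and conceal stimulation, but here a protonophore acts alone and the stimulation is plain. Analyse the traces in the ordinary way.

1. Take each slope as it passes 5 µM NO, so that substrate availability is equal. These runs never approach the levels, above about 20 µM, at which NO can depress the uncoupled rate.

2. Divide the CCCP slope by the ethanol slope. Report this respiratory control ratio without adjustment, because there is no valinomycin effect to allow for.

3. Repeat with fresh aliquots to establish that the doubling is reproducible.

4. Include the routine donor controls, since donor reactions can also produce gradients. Stimulation should persist with a second donor system and be absent with a cytochrome c-dependent NO reductase under matched conditions.

5. If those controls pass, write that a ratio near 2 supports electrogenic turnover. Do not accept "proton pumping" as the conclusion, because an enzyme can separate charge without pumping.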